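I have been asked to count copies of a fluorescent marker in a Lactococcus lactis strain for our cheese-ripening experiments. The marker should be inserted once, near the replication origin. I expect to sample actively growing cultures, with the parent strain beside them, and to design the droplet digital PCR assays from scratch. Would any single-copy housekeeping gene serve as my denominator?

Its location could matter. In Treponema pallidum SS14, this technique overstates a single copy near the origin by roughly one-third to two-thirds against the faraway gene tp0574. If Lactococcus behaves likewise, I could mistake one marker for a duplication. I will therefore choose a single-copy gene within about 10 kb, outside the vector and its homology arms. After digesting to split tandem copies, I will divide marker concentration by that neighbor's. Replicate parent cultures, sampled identically, will give my one-copy range for native site/neighbor, and I will chase extra copies when readings repeatedly exceed it.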